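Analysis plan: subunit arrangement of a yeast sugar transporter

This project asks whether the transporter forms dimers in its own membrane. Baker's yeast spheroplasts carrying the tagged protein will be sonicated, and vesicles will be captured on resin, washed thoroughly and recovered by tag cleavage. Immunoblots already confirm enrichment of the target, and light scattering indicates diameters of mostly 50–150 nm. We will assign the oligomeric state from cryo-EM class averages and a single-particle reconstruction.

The primary dataset will come from vesicles collected in the void volume of a size-exclusion column. Distinguishing monomers from dimers requires accurate alignment, and directly frozen eluate may have too little signal relative to noise despite its enrichment. The likely cause is small carryover, such as free protein and protease, which a target immunoblot misses and ultrafiltration removes unreliably. The column delays this material while the vesicles elute together.

Eluate will be concentrated to 0.5 ml, centrifuged at 10,000g for 2 minutes and applied to a Superose 6 Increase 10/300 in cold elution buffer. The void fractions, expected at 8.5–9 ml, will be reduced to approximately 30 µl and frozen without delay.

Because the benefit has not been established across proteins, we will also prepare pre-column grids at matched vesicle concentration. We will assess contrast, distribution and two-dimensional classes at similar ice thickness, and drop the column only if those grids are equally good. A dominant void peak will not count as grounds for dropping it, since scattering exaggerates vesicle absorbance.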